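A microbiologist would naturally assume that a pale strain of the skin yeast Malassezia is a poor pigment maker. But a strain that looks weak on Tween 80 agar can brown well on other media, possibly because that agar has no added sulfur.

Fly larvae can likewise seem indifferent to Erwinia bacteria in their food. They remain when the food rests on plain agar and leave when it rests on nutrient agar, which probably lets the bacteria make repellents. Each apparent trait depends on nutrient supply.

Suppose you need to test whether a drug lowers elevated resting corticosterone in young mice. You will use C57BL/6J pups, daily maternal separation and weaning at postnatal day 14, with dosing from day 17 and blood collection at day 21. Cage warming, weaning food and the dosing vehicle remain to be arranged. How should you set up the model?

The open choice of food matters, because uneven nutrition can pass for a property of the subject or treatment. Food is the pups' culture medium, except that here the poorer option produces the signal. The wrong choice could leave the drug no elevation to lower.

Moistened chow keeps weight and corticosterone near control values. Low-protein, vitamin-free recovery gel alone reduces weight and raises the hormone, possibly through malnutrition.

1. Agree on humane endpoints that cover failure to grow.
2. Pilot that gel against normal rearing, using several litters each and checking both sexes.
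3. Provide one cup for up to four pups, or two for larger litters, replaced every two to three days.
4. Record any rescue chow as a treatment change.
5. Report the model as combined separation and nutritional stress.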